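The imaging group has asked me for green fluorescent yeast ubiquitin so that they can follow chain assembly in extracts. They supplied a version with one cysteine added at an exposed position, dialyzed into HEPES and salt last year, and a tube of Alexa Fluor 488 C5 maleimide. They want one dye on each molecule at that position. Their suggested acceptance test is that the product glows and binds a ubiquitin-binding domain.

That test could pass with the wrong product. Maleimides slowly attack amines, and protein labeled on lysines may still bind. Here those lysines are also needed to build chains. The danger is greatest if the cysteine is tied up in a disulfide dimer and I compensate by labeling longer. Adding TCEP is no guarantee, since a dimer of this kind can resist it yet open with about 10 mM DTT. I know of no evidence either way for this construct, so I will test it.

My first job is a nonreducing SDS gel with three lanes: untreated, TCEP-treated, and treated with 10 mM DTT for 30 minutes at room temperature. Ubiquitin is about 8.6 kDa, so dimer should run near 17 kDa. If it lingers, I will vary concentration and time. No dye goes in until I have conditions that give essentially all monomer. There are no native disulfides to protect.

I will reduce the whole batch that way and desalt it carefully, because any DTT carried over will consume the maleimide. The dye must be ready so that the cysteines have little time to pair again.

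I will use five moles of dye per mole of protein, for two hours at room temperature near pH 7.4, and then remove what has not reacted. Wild-type ubiquitin, which lacks cysteine, gets identical treatment and should stay nearly dark.

Dye concentration is A493 divided by the product of 72,000 M⁻¹ cm⁻¹ and the path length. It should roughly equal the protein concentration. If it falls short, I go back to reduction and DTT removal rather than extending the reaction. A fluorescent dimer that DTT splits would mean misplaced dye.

Finally, I will submit a tryptic digest for tandem mass spectrometry, requesting +698.099 Da and the hydrolyzed +716.110 Da on cysteine, lysine and the amino terminus. I will hand over the batch when cysteine is the only modified site.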